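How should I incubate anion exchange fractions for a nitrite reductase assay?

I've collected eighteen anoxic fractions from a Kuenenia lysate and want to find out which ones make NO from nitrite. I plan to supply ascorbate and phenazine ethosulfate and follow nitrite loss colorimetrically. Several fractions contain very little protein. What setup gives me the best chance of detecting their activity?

Activity in these assays rises with headspace, but shaking has been observed to lower it, even though you'd expect mixing to clear inhibitory NO. Since anion exchange can lose two-thirds or more of your activity already, a shaker could hide weak fractions.

Use 50 µL of fraction per 0.3 mL anoxic reaction, sealed in a 20 mL vial. Park the vials somewhere dark at 30 °C and track blank-corrected nitrite loss over two to four hours.

The effect isn't widely tested. If tempted to shake, first run both ways with enzyme-free blanks, and stay static unless shaking helps.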